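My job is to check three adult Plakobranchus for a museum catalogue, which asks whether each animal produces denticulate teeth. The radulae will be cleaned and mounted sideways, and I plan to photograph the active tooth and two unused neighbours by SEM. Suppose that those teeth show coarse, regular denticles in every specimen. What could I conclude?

I would be describing an animal from a small part of a repeated series. That goes wrong when the claim depends on the parts left unseen, as a claim of absence does. In Elysia, fine denticles can occur on an old descending tooth while the active tooth is smooth, so a score of smooth needs a tooth-by-tooth SEM survey of both limbs.

Could any unseen tooth overturn my entry? I would have denticles in plain view, of the coarse, regular kind usual in Plakobranchus, for which a full survey matters less. One clearly denticulate tooth establishes that its owner makes them, whatever the others look like.

I could therefore conclude that all three animals produce denticulate teeth. I'll take the three close-ups per radula as planned and, given that result, enter "denticulate" and file the images under the specimen numbers.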